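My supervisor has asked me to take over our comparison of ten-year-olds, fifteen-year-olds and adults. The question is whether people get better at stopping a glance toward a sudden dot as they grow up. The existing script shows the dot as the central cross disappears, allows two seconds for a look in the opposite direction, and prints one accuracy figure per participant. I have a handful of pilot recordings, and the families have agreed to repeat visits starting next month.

I recommend making the task urgent and comparing the ages on curves of accuracy against the delay from dot to saccade. With one figure per person, I could not tell whether children are captured more strongly, forget the instruction more often, or just time their responses differently.

The crucial change is that the cross will vanish after about a second as the command to move, even if there is no dot yet. The dot will follow at a random 0–350 ms and last 100 ms. I will start with a deadline 450 ms after the cross disappears. Relaxed tasks like our current one often yield reflex-like errors at 160–250 ms, whereas urgency should expose a trough near 100 ms.

Piloting must produce delays throughout 0–300 ms, with many between 70 and 170 ms. If the children have not levelled off by 300 ms, I will lengthen the deadline and sample further. Otherwise I would mislabel their slow recovery as lapsing. The visits must accommodate practice until scores settle, followed by several thousand trials each.

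Quick guesses stay in as my chance reference. I will label a first saccade correct if it heads within 45° of the goal and incorrect if within 45° of the dot, reporting in-between directions on their own. Combining gaps within each person, I will compute correct / (correct + incorrect) in a moving 40 ms window, then fit the maximum of a rising sigmoid and one that declines from 0.5.

That gives me three scores. The primary one is the delay at which the recovering curve hits 75%. Capture is max(0, 0.5 − accuracy) averaged over an early span fixed in advance. Lapse rate is one minus accuracy after that age group's curve flattens.

Published findings are inconsistent, so I will look for a chance-level start and an adequately sampled trough before trusting any score. Then I will bootstrap trials for intervals, inspect whether individuals agree, and rerun everything with different angle limits.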